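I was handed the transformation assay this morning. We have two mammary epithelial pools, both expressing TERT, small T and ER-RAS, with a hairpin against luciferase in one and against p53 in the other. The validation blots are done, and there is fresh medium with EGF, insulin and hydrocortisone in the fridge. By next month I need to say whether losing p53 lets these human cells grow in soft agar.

Normally I would use complete medium throughout, but that can let p53-intact cells form colonies and bury the knockdown effect. So I'll wash the cells and leave EGF, insulin and hydrocortisone out of both agar layers and the overlay for three days, with RAS induced from plating. Then I'll restore all three and keep inducing. That should thin out the luciferase colonies much more than the knockdown colonies. The timing comes from just one system, so I'll plate continuously supplemented wells alongside to see whether it helps ours.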